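A materials scientist would naturally assume that bone scaffolds which spare red blood cells for an hour are equally gentle. Over a day, however, reactive ceramics can burst very different proportions of those cells, possibly through released ions or rising pH. The general point is that samples can look alike simply because none has yet had time to act.

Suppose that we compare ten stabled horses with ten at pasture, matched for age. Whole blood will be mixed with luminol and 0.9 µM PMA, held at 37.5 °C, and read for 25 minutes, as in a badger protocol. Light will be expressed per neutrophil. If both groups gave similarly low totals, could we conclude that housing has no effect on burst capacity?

Notice that the measuring period was designed around a different responder. Where a process runs more slowly than its test allows, most of the output goes unrecorded, together with any differences that arise late.

| Scaffold test | Blood assay |
|---|---|
| Customary hour | Badger recording period |
| Gradual cell damage | Gradual rise in light |
| Materials seem equally harmless | Groups seem equally unresponsive |

Both totals would be too low, and a real housing effect could be missed. The conclusion is therefore unsupported.

The comparison cannot tell you how long to wait, which has to be learned for horses themselves. With this stimulus and temperature, their blood peaks at roughly 50–60 minutes, whereas badgers are reported to peak at 10–15. The delay is unexplained and may partly reflect protocol differences. Take readings every 5 minutes for at least 90 minutes, confirm in a few horses that the light has begun to decline, and then compare the whole curves between groups.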